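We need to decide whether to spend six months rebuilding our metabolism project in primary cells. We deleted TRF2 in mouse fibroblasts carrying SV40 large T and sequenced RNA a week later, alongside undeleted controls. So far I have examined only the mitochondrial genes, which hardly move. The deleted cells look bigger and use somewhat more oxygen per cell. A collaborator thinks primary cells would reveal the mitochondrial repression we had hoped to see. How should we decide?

Expression profiles from large T mouse fibroblasts can show strong induction of p53 targets when damage is severe and sustained. Large T inhibits the protein without deleting the gene, and widespread telomere uncapping probably overwhelms that inhibition. Flat mitochondrial genes therefore do not show that the upstream response was blocked. Examine that response before committing six months.

1. Establish the line's Trp53 status from its records, sequencing it if necessary. If the gene is intact, predict a clear increase in Cdkn1a and the wider target set, with a less predictable increase in Mdm2.
2. Make sure the cultures were properly deleted. Blot for loss of TRF2 and RAP1, and run a colony assay, because dividing escapers can mask changes in arrested cells.
3. Rank all tested genes by the signed differential expression statistic, and test enrichment of the Hallmark p53 set and a senescence set. This step matters most. Check Mdm2 and Gdf15 alongside Cdkn1a, which can increase independently of p53.
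4. Determine the size of the induction by quantitative PCR against your undeleted controls.
5. Divide oxygen consumption by citrate synthase activity, a proxy for mitochondrial mass. Bigger cells may respire more simply because they contain more mitochondria.

If the targets are induced, report that mitochondrial transcripts stayed largely stable despite that induction. The argument that large T silenced the pathway would then be a poor reason to rebuild the project. If the targets are flat despite efficient deletion, inadequate p53 activity becomes a reasonable explanation to pursue.

In either case, I would run a small confirmation in nonimmortalized fibroblasts first. The evidence behind this advice covers one fibroblast system at one time point, leaves p53 dependence untested, and cannot exclude partial dampening by large T. Matched primary cells would tell you whether such dampening matters for your question.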